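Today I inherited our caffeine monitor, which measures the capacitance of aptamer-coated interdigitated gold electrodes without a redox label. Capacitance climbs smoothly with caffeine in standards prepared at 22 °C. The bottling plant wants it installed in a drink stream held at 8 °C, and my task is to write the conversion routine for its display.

Caffeine is uncharged, so I am mostly measuring DNA changing shape. Chilling can alter the starting fold, and binding might then lower capacitance or leave it untouched. A fresh blank cannot correct that. I will titrate in caffeine-free drink at 4, 8, 15 and 22 °C, fitting the signed change against concentration c as S = Smax·c/(K + c). Only the 8 °C fit goes into the display. If that curve is flat, I need another aptamer or a warmed sampling loop. Reversal is unproven on these electrodes, so the titrations decide.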